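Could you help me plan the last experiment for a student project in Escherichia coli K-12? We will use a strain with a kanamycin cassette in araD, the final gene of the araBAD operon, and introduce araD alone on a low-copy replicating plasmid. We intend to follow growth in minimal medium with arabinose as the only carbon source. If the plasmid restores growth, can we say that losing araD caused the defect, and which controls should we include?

Yes, and ordinary complementation will do the job. The time to be wary is when an insertion also silences later genes in its operon. A plasmid carrying just the disrupted gene can then bring back a downstream protein too, as it does for Cel48F in a cipC mutant of Clostridium cellulolyticum, and the rescue could owe something to either protein. Your cassette is in the final gene of araBAD. The operon has no later gene to be silenced or restored.

Set up the wild type, the mutant, the mutant with empty vector and the mutant with the araD plasmid. Confirm the insertion by PCR and sequence the plasmid insert. Grow starter cultures on glycerol without arabinose, wash them, and inoculate the arabinose medium at equal density, keeping plasmid selection the same for both transformed strains. Use several independent cultures of each, and include glycerol cultures to check general health.

You don't need blots for downstream proteins. If the araD plasmid restores growth and the empty vector does not, attribute the defect to loss of araD.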